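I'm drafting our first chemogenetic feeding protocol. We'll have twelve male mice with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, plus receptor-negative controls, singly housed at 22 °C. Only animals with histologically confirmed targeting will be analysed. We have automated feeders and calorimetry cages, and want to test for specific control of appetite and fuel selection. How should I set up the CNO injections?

Spread into neighbouring nuclei is the usual fear in the brainstem, and your histology rule takes care of that.

What remains open is how hard to stimulate. Intensity can decide what kind of response you get as well as how much. A moderate input may adjust one function, whereas a large one to the same cells may depress the whole organism and drag that function down with it.

In your experiment, the CNO dose sets the intensity. If you borrow the customary 1 mg/kg, these neurons can lower body temperature and energy expenditure, in what is probably an approach to torpor. Such mice eat little and run on fat. Intake and respiratory exchange ratio (RER) would fall impressively, and you would credit appetite and fuel selection with an effect that is partly general suppression. Perfect targeting and clean controls wouldn't reveal the mistake.

Let a titration choose the dose. Give the mice three days to settle in the calorimeter, then record three baseline days. Test vehicle and CNO at 0.03, 0.1, 0.3 and 1 mg/kg. On each occasion, measure temperature, by thermal imaging for instance, before injection and 2 and 24 hours afterwards. Examine hourly expenditure, since daily means can conceal a brief drop. Write into your feeding protocol the lowest dose that reduces intake and RER without reducing temperature or expenditure. Expect that to be about 0.03 mg/kg, though your receptor expression may shift it, and report the higher doses separately.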